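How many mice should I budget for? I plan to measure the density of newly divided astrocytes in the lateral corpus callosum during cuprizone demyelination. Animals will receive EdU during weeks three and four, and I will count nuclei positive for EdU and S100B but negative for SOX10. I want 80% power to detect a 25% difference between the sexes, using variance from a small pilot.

Best answer: Your calculation assumes that one label admits every cell of interest. A selective detector omits the same kinds of thing in every replicate, so replication can't repair the omission. Vesicles from mouse B cells given only interleukin-4, for example, reliably show the marker CD9 but not CD81, for unknown reasons, and can fail a CD81 test despite being present.

Any dividing astrocytes without S100B will likewise fail your test. Your density will read low if they contribute, and a sex difference in expression could resemble one in proliferation.

S100B misses up to roughly a third of GFAP-positive cells in the demyelinating lateral callosum, despite almost complete coverage at the midline. Its handy overlap with nuclear EdU doesn't compensate. Add GFAP to the pilot, and measure both markers' coverage in each sex at a fixed lateral position. Expect to use GFAP, requiring signal continuous with the cell body, and calculate your sample size from the between-animal variance of those counts.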